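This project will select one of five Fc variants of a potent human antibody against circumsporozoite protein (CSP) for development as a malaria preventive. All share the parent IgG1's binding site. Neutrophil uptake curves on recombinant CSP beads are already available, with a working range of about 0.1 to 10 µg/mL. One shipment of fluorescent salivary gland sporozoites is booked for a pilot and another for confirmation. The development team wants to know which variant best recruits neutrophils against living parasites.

**Dose range.** Selection depends on comparing variants at doses where antibody limits uptake. We will therefore pilot the parent and each variant at 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Potent anti-CSP antibodies can promote substantial sporozoite uptake at single-digit ng/mL, far beneath anything beads register. Across the bead working range, the variants could all reach a ceiling and be wrongly judged equivalent. Direct killing at high doses would further obscure the contribution of the Fc region.

**Measurement.** Each well will receive about 10,000 sporozoites and antibody in 40 µL for 25 minutes at 37°C. We will add an equal number of neutrophils, centrifuge, incubate for a further 25 minutes, and record the fraction of neutrophils carrying parasite fluorescence. Parasite source, count and volume will not vary. The IgG supply per parasite, estimated as 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count, is only about 640 molecules at the lowest dose, so depletion could turn uneven loading into an apparent difference between variants.

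**Validity checks.** An N297G version should give the same uptake as wells lacking antibody. As material permits, we will verify opsonization by anti-human IgG staining and assess survival at the highest dose in neutrophil-free wells.

**Adjustment.** The starting range is provisional because evidence on live parasites is sparse and does not locate the midpoint or plateau. If uptake is high and flat, we will lower the series. If it has not leveled off, we will add higher doses with viability monitoring. The confirmation run will use finer steps around the midpoint.

**Decision.** We will favor the variant that reaches half of the parent's maximal background-subtracted uptake at the lowest concentration, comparing within each neutrophil donor. Ties at the ceiling will count as unresolved. Bead rankings will provide supporting evidence, although small differences may not transfer, and bead EC50 values will not be converted into live ones.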